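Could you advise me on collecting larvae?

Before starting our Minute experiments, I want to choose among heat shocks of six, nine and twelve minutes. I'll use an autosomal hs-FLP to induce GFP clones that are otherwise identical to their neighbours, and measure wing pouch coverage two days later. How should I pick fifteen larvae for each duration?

Whenever a few individuals represent each condition, ask whether different kinds could be on view in each. If those kinds give different readings, you get a false trend. In growing minipigs, a skull opening comes to frame different cortex, and labels hidden under its rim seem to have vanished.

For Minute clones the danger is sex, since losers cover much less of the pouch in males. But your clones are neutral, and neutral coverage shows no such difference. An uneven sex ratio has no gap to act on.

Pick fifteen larvae of the same age at random for each duration, pool males and females, and compare their coverage as usual.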